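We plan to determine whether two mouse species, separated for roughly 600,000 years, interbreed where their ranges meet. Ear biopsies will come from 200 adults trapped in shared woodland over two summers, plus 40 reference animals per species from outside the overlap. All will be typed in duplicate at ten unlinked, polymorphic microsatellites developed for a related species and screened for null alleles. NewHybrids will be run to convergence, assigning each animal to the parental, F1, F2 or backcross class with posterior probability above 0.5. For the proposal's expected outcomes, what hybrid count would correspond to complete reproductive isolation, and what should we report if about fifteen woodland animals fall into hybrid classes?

Your expected count depends on how often a pure animal will be called a hybrid. Duplicate typing and null-allele screening should make genotyping mistakes a minor source, and convergence removes computational noise. Neither adds information to the ten loci.

If all ten were fully diagnostic, classification would be good: an F1 would be heterozygous for species-specific alleles throughout, and only about one first backcross in a thousand would look pure. But your loci are only known to be polymorphic. Although 600,000 years allows substantial divergence, microsatellites mutate quickly within a limited size range, so the species may share many allele lengths. Forty references also provide just 80 gene copies, missing an allele at 2% frequency about a fifth of the time, and woodland frequencies may differ from theirs. A pure mouse with a few alleles typical of the other species can then pass a threshold as lenient as 0.5, usually as a backcross.

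Among 200 animals, each percentage point of misassignment produces two false hybrids. A 1% rate would make fifteen compelling, whereas 5% would give ten, with a standard deviation of about three, making fifteen unremarkable. Those rates are illustrative, and nothing in your design yet tells you which is closer. Class matters too: convincing F1s are hard to produce by error and demonstrate cross-mating, but if sterile they are compatible with no gene flow.

Complete isolation therefore need not give zero, and you cannot specify its count in advance. Propose to simulate many sets of 200 pure animals from the reference frequencies, allowing for their sampling uncertainty, and analyze them identically to obtain the null range, with separate simulated hybrids to measure detection. Report fifteen as putative hybrids, by class and posterior probability, and claim interbreeding only if the total or the F1 count clearly exceeds its null range. Without that calibration, you run a real risk of reporting classification error as 7.5% hybridization.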